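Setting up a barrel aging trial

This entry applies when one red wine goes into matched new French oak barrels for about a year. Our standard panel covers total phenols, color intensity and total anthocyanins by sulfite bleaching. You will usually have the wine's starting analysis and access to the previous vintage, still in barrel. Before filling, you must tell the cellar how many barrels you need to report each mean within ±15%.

1. Pilot HPLC or the pH-differential assay beside sulfite bleaching, on the same samples from individual year-old barrels. Bleaching can give a between-barrel coefficient of variation (CV) of 30–50%, because subtracting sulfite-resistant color from total pigment color leaves little in aged wine. The alternatives may give 3–10%, but that advantage is unexplained and weakly documented, so verify it.

2. Calculate a separate CV for every measure. Phenols and color intensity sit near 3%, so borrowing their CV can understate anthocyanin scatter tenfold, even with a single supplier. Lacking data, assume 37% for bleaching in new medium-toast oak.

3. Find the smallest n satisfying n ≥ (t × CV/15)², using the 95% t value for n − 1 degrees of freedom. Use your most variable essential measure, since it sets the cost: 37% demands 26 barrels, while 10% demands five.

4. Do not trade barrels for replicates, which reduce only laboratory noise.

5. If no assay makes the count affordable, accept a wider interval or prioritize color intensity where it suits your aim.

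6. Report the final interval from individual barrel means, because planning CVs are only estimates.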